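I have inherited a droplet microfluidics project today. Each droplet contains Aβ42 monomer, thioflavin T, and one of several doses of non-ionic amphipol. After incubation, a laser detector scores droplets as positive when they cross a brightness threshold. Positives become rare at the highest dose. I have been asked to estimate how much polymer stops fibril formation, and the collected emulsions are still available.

A droplet turns positive only when fibrils form and enough dye binds them. I therefore cannot equate negative with fibril-free. Monomeric Aβ42 can make abundant fibrils in this amphipol while remaining nearly dark, perhaps under a layer of polymer. Oligomers transferred from detergent into the same polymer are dark too, and really do lack fibrils. My threshold would probably score both alike, however many droppets I counted.

Before fitting anything, I need electron micrographs. I will recover the aqueous phase from equally aged zero-dose and top-dose emulsions and include a peptide-free polymer sample. I will aim for 15 μM peptide, allow one minute on glow-discharged carbon, stain with 0.75% uranyl formate, and search several fields. The zero-dose sample will show whether fibrils survive recovery.

If fibrils abound at the top dose, my curve overstates inhibition. If they are missing, suppression becomes credible. The precedent is only qualitative and at pH 9, so my droplets could go either way. Until I know, I will label the axis "fraction of fluorescent droplets."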